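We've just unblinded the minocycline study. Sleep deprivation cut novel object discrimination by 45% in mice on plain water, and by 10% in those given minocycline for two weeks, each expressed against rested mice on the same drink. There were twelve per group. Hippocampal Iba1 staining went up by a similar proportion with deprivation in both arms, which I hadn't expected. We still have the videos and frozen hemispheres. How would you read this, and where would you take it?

Minocycline may be protecting memory, but these data don't show that it acts through microglia. Nor do they exclude it, because Iba1 is a poor guide to microglial function. Both results also depend on their denominators: if minocycline lowered rested discrimination, there was less memory to lose, and if it lowered rested Iba1, the same proportional rise could end at a lower level.

I'd proceed in this order:

1. Plot raw values for all four groups and test the drug by deprivation interaction. Convincing protection means that deprived minocycline mice beat both chance and deprived water mice, with rested performance preserved.

2. Rescore the videos blind for locomotion, side preference and exploration during training and testing. Apply a uniform minimum, commonly 20 seconds, and report results with and without exclusions.

3. If protection holds, use the hemispheres. Fixed tissue suits CD68, microglial morphology and synaptic engulfment. Snap-frozen hippocampus is better for Il1b, Tnf and C1qa qPCR, plus PSD-95 blots.

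4. Check any drinking and weight records, since minocycline can reduce intake.

If functional microglial markers track the protection, test their involvement next with PLX5622 depletion. If they don't, consider neuronal, MMP-9 or gut effects, using a poorly absorbed antibiotic as a comparator for the last.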